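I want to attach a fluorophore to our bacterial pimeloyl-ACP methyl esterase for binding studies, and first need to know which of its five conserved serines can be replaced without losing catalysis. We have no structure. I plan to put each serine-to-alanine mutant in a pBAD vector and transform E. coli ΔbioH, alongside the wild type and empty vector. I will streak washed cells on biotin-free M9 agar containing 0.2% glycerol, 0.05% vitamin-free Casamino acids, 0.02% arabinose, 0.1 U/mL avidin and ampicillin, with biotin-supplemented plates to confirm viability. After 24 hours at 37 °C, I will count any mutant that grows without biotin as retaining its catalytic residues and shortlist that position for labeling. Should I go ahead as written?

Could a dead enzyme appear to work because of stray biotin? Washing, vitamin-free Casamino acids and avidin make that unlikely, and the empty vector would expose it. Could a good enzyme appear dead? The wild type checks induction and complementation, while the supplemented plates check viability. An unstable mutant might fail, but I would not want to label that position anyway.

Does growth, then, mean the catalytic residues are intact? Only if a badly damaged enzyme cannot meet the cell's needs, and none of the controls tests that. E. coli needs very little biotin, and the esterase will be induced from a multicopy plasmid. A mutant with a tiny fraction of normal activity might therefore give a convincing streak by 24 hours.

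Surely losing the nucleophilic serine would still stop growth? I would expect activity to fall by orders of magnitude, but not necessarily to zero. The remaining active site can still bind substrate, stabilize the oxyanion and allow slow attack by water. All five mutants could grow, putting the worst possible labeling site on the shortlist.

Would less arabinose solve this? It would make the test more demanding, but I still would not know how much activity growth requires, and low pBAD induction can vary between cells. Can I spot the nucleophile without a structure? Probably, from the glycine-flanked nucleophile elbow in an alignment, but that would not show whether the other four serines matter.

What is the cheapest way to know? Labeling will require purified protein anyway, so I would measure rates directly. A short-chain p-nitrophenyl ester should reveal a broken catalytic apparatus, although only the ACP-linked substrate tests native recognition.

So I would run the plates, but use them only to eliminate candidates. I would exclude the nucleophile-elbow serine whatever its streak looks like, and shortlist other growers only after comparing their initial rates with wild type at equal purified enzyme concentration, preferably on pimeloyl-ACP methyl ester. I expect one serine to be essential for normal turnover and several to be replaceable. I cannot predict whether the nucleophile mutant will grow, but I am confident that growth alone cannot establish intact catalysis.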